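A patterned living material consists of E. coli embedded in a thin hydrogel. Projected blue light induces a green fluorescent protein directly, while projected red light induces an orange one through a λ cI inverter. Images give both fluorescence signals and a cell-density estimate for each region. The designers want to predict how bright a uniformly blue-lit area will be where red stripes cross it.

Let P be background-corrected green fluorescence per cell. At fixed blue, write a simple model, P = A × S × B. Here A is the undisturbed expression, S is the fraction remaining after cI-associated suppression, and B is the fraction remaining after orange-protein burden.

Between stripes, orange is off precisely because cI is abundant. Since cI can lower expression without a designed target, P(off) ≈ A × S. Within saturating stripes, cI is scarce and orange is abundant, so P(on) ≈ A × B. Dividing gives

R = P(on) / P(off) ≈ B / S.

Considering burden alone sets S to one and predicts only unchanged or dimmer green stripes. Including the repressor allows brighter stripes, whenever S is smaller than B. Equal factors cancel and imitate independence.

Measure R in the gel, then repeat with the red sensor lacking its inverter. Loss of the green striping implicates the inverter, although this control reverses the orange pattern and does not match its burden. The evidence covers one strain and establishes no effect size for gels, so use the measured R to predict brightness.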